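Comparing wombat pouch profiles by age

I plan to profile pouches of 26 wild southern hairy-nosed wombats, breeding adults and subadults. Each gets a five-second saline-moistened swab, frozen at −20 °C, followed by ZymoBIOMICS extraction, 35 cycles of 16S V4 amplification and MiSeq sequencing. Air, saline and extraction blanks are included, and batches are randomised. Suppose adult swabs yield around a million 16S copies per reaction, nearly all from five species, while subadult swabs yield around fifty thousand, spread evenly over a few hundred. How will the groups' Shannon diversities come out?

A bacterium lifted from the pouch spends seconds on a wet swab, then waits in a tube until it freezes. Saline offers little food, although pouch secretions carried with it could support some growth if the tube stayed warm for hours. To create the adult pattern artificially, five species would have to multiply through several doublings, and mainly on adult swabs. With prompt chilling, that is unlikely. Freezing may then kill or rupture the cell, but its DNA stays in the tube, and DNA is what is measured. Bead beating opens most of the survivors, so the template should remain a reasonable record of the pouch.

Once released, that DNA competes with reagent DNA for primers. This matters most for subadults, whose lower load could let contaminants pose as diversity. However, reagent background is typically on the rough order of tens to hundreds of copies per reaction. Against fifty thousand, that is about one percent or less, whereas explaining an even spread of hundreds of species would require contaminants to supply much of the template. The blanks would reveal anything on that scale.

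During 35 cycles, some templates will amplify better than others and some will form chimeras. Yet each subadult species starts with roughly one or two hundred copies, enough to avoid substantial random dropout. Amplification bias may trim evenness, and residual chimeras may add rare variants, but neither could plausibly close the gap between five dominant species and hundreds.

Shannon diversity will therefore be clearly higher in subadults. Using natural logarithms, adults should fall near or below ln 5, about 1.6, with a small addition from rare taxa, while subadults should reach roughly 5 to 6. The twentyfold greater adult load does not raise the index, which depends on proportions, and the contrast can be read as a real difference between the pouch communities.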